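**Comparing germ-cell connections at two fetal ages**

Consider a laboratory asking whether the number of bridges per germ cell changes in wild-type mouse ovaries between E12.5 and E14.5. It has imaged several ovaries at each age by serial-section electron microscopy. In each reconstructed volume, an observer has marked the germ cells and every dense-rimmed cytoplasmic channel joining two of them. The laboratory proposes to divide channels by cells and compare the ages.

The proposed calculation is appropriate. Comparisons across these ages go wrong when bridges are recognized by TEX14 staining, because that protein accumulates slowly and leaves about half of E12.5 bridges unlabeled. Fluorescence counts therefore use RacGAP, with TEX14 scored separately for maturity. Here, however, bridges were recognized by their structure, which is visible whether or not TEX14 has arrived, so no correction is needed. Divide bridges by germ cells within the same volume, calculate one value per ovary, and compare the ages with ovaries as replicates.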